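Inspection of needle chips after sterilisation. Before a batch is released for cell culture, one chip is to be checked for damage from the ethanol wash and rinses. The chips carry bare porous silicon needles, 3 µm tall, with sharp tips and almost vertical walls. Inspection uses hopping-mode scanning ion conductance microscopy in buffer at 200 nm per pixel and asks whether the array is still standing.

Inspect with the pipette and its hopping axis about 33° above the substrate. Scanned vertically at this pixel size, such needles vanish, so a sound batch can appear stripped.

1. Choose a fresh patch, so that earlier scanning cannot confuse the result.
2. Hop more than height/sin 33°, about 5.5 µm here, to clear the tips.
3. Allow for shadows near 4.6 µm, which can hide neighbouring shafts.
4. Correct the slope and then rotate, because unprocessed needles resemble steps.
5. Release the batch if the tilted images show a standing array.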